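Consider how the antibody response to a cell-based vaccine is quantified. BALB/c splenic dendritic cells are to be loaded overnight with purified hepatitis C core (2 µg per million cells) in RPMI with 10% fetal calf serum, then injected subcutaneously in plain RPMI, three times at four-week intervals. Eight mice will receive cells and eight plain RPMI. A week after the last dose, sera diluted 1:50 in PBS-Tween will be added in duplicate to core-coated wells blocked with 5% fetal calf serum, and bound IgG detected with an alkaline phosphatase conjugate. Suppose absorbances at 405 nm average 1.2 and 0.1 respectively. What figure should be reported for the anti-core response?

An indirect ELISA detects IgG bound to anything in the well, including the blocking proteins. Here the wells carry both core and calf serum. The dendritic cells also spent the night in 10% calf serum, roughly 4 mg of foreign protein per millilitre against micrograms of core. They will carry some into the mice even after washing, and three injections should raise antibodies to albumin and other bovine proteins.

General IgG stickiness is limited by Tween and would largely affect both groups, but this binding is specific and confined to the vaccinated mice. The controls never received calf serum, and the diluent contains none to absorb such antibodies. They could account for much or all of the 1.1 difference.

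No anti-core figure can therefore be reported from these readings. Retest the sera with a nonbovine blocker, such as fish gelatin, and subtract each serum's signal in blocked wells lacking core. Report that corrected absorbance or an endpoint titre, ideally alongside sera from mice given unloaded cells cultured the same way.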